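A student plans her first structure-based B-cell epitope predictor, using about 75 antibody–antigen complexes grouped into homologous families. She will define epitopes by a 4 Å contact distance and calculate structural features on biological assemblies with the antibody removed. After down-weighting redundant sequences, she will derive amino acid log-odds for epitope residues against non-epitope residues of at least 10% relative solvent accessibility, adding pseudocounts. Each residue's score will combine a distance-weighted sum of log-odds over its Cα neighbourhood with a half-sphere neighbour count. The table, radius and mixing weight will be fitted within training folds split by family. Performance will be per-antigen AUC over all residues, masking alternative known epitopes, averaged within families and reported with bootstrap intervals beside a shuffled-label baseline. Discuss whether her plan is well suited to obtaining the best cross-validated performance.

Cross-validated performance depends both on avoiding leakage and on training for the task that is actually scored. The first requirement is well handled. Splitting by family keeps homologues apart, all parameters are fitted within training folds, and removing the antibody prevents its footprint from entering the features. Seventy-five complexes is modest, but pseudocounts and so few parameters should limit overfitting. Masking alternative epitopes also avoids penalizing correct predictions.

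The second requirement is less secure. Her table contrasts epitope residues with exposed non-epitope residues, whereas her AUC contrasts them with all non-epitope residues, including the buried core. Core residues are easy negatives, perhaps roughly a third of the total, and are rich in leucine, isoleucine, valine and phenylalanine. A table built against all residues would penalize these types strongly. A surface background removes much of that penalty and may even favour some hydrophobic types. If epitope residues below 10% accessibility remain in the numerator, that tendency grows. Summing over Cα neighbourhoods then applies the table to many buried residues that its background never represented.

The half-sphere count partly answers this objection, since it measures burial directly, and separating exposure from surface chemistry is attractive for interpretation. However, the count is an imperfect measure, and one mixing weight cannot restore twenty amino acid differences. Tuning the radius cannot do so either. The shuffled-label baseline will sit near 0.5 whichever table is used, so it would not reveal the lost performance.

Her plan should give an honest estimate, but it risks a lower AUC than the same model could reach. The mismatch is clear, while its cost is uncertain and may be modest because of the neighbour count. One change is justified: derive the log-odds against all non-epitope residues by default, retaining the surface-only table only if it wins an inner comparison within the training families. Any gain would probably reflect better rejection of buried residues more than sharper discrimination between surface patches.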